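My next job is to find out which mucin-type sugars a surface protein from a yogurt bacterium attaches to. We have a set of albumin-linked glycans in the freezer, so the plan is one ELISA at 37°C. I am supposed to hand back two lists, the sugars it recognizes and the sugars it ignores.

That second list needs more than one plate. Norovirus-like particles can recognize a sugar on albumin and miss it on polyacrylamide, and a few experiments show weak binding at 4°C that is absent at 37°C. My protein is different, so I cannot assume albumin is the better carrier or an equivalent one. I will order the polyacrylamide versions, screen both sets, rerun negatives at 4°C and cross-check on glycosyltransferase-transfected cells against empty-vector controls. I will head the second list "no binding detected" and give its conjugates and temperatures.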